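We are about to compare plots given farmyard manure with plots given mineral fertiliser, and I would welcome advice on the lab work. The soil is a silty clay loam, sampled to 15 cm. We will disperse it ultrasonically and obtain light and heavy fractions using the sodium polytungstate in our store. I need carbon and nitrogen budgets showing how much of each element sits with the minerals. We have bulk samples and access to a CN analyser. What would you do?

Start by running that polytungstate powder for carbon and nitrogen, and ask the operator about salty samples. You will be leaving residue in the heavy fraction, because washing it out three times typically sacrifices a tenth of a topsoil's total organic carbon. The loss can be negligible or reach a fifth.

Remove the liquid, dry the fraction, weigh it with its salt and grind it evenly. Fumigate with acid in a hood if it contains carbonate. Multiply the measured concentration by that full mass and divide by the initial dry soil mass, which cancels the dilution. Add up the pools and compare with bulk soil, expecting carbon to fall a little short.

Nitrogen is a separate problem. Some polytungstate contains enough to push unwashed recovery far above 100%. Washing reduces the excess, but an apparently perfect recovery may be contamination balancing losses. If your powder contains nitrogen, try a low-nitrogen grade first, though clean reagent guarantees nothing.

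Build the carbon budget on unwashed fractions, and judge nitrogen on its own recovery check.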